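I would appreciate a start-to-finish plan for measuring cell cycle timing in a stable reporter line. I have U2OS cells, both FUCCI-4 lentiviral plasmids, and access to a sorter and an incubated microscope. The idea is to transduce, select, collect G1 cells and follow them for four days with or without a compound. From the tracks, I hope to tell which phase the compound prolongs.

The two choices that matter most are what you package and which cells you accept as G1.

1. Remove H1-Maroon1 first. Using the plasmids as supplied risks altering your baseline, because this histone marker may slow transduced U2OS cells. You can still assign G1, S, G2 and M from Cdt1, SLBP and Geminin. Digest the mTurquoise2-SLBP plasmid with EcoRI, recover the backbone from a gel, close it by ligation and sequence across the join.

2. Make each vector selectable. Insert SV40-driven resistance cassettes at the MluI sites, giving one vector neomycin resistance and the other hygromycin resistance.

3. Package the vectors and transduce. Select for four to seven days in 200 µg/mL G418 and 150 µg/mL hygromycin, adjusting both to your kill curves.

4. Count the new line next to its parent for three to four days. The size and cause of the slowdown are unsettled, so the deletion does not replace this step. Continue if they keep pace. If the new line trails, go back over viral dose, selection and the reporters you kept.

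5. Sort no sooner than 48 hours after splitting. Define G1 as low Geminin, low Cdt1 and moderate SLBP. Reject the cells brightest for both Cdt1 and SLBP, however much they look like your best expressers. They carry markers of quiescence or senescence, including low Ki67 and high p21. They also cycle markedly later than G1 cells, and some remain arrested for days, so they would give you long delays even without the compound.

6. Record the movies and segment nuclei on a merge of the three channels. That merge misses nuclei during cytokinesis, so inspect the tracks at divisions and repair broken links.

7. Measure each phase from the corrected tracks, and compare treated with untreated cells to find the one your compound extends.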